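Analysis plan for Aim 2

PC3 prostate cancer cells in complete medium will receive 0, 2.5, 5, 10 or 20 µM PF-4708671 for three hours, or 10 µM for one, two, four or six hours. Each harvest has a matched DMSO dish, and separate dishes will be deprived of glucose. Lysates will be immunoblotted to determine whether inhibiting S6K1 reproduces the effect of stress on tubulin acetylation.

We predict that acetylation will decrease with drug dose and duration but increase with starvation. Both treatments inactivate S6K1, yet the drug raises Thr389 phosphorylation while starvation lowers it, and acetylation may depend on dephosphorylated S6K1. The arms will therefore be analyzed separately.

Fold change will be the acetylated-to-total α-tubulin ratio divided by the matched control ratio. Phospho-S6 over total S6 will verify inhibition, and phospho-Thr389 over total S6K1 will verify the opposing states. Because prior support is limited, we assume no effect size and will not attribute a decrease to lost catalysis alone.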